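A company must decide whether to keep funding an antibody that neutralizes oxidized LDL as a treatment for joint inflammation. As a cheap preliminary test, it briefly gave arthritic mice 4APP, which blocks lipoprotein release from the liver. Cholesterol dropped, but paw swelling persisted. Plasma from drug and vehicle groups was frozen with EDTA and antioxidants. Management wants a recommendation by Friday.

1. What must be measured before deciding?

Measure oxidized LDL per mL, probing equal plasma volumes with E06, an antibody against oxidized phospholipids. Require a decrease exceeding assay error and vehicle variability.

2. Why is the cholesterol drop insufficient?

Exposure is LDL concentration multiplied by oxidation per particle. 4APP can halve one while nearly doubling the other. Evidence is slim, so check these samples.

3. What should you recommend if exposure held steady?

Postpone the funding decision, because the target was never tested. Repeat with oxidation also suppressed, and verify depletion first.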